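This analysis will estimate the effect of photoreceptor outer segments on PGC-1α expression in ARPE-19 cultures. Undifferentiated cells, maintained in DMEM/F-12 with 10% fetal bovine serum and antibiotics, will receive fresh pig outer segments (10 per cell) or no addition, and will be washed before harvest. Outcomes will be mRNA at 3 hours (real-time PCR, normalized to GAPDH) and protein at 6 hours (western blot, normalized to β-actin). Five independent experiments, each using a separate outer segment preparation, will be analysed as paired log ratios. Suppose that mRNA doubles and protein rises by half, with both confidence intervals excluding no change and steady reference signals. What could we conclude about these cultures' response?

If this result were wrong despite steady references and five consistent preparations, the step to suspect would be something that arrives with every preparation. Washing does not remove bound or ingested outer segments, so pig PGC-1α RNA or protein might be counted as human by cross-reacting primers or antibody. To explain your result, though, the retained material would have to supply as much transcript as the cells themselves and half as much protein. Outer segments have no nuclei and little RNA, and PGC-1α is a scarce, largely nuclear protein. Even with some inner segment contamination, ten small particles per cell, only partly retained, are very unlikely to supply that much.

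The no-addition control also cannot separate outer segments from their suspension fluid or accompanying retinal material. A small volume of washed segments should barely alter medium containing 10% serum, so this is an unlikely explanation unless the fed wells alone also received a medium change. It does mean that the effect belongs to the preparation as added, without identifying the active component.

You might also wonder whether the response is peculiar to undifferentiated ARPE-19 cells, which lack mature epithelial organization. That could matter for a claim about native pigment epithelium, but your question concerns these cultures, and they do bind and ingest outer segments. Their immaturity cannot make a measured response in them untrue.

You could therefore conclude that adding outer segments raises PGC-1α expression in these cultures, by about twofold for mRNA at 3 hours and about 1.5-fold for protein at 6 hours, with the uncertainty given by your intervals. The timing and sizes fit an early induction followed by a smaller gain in protein. Whether binding or ingestion triggers it, whether synthesis or stability changes, and whether PGC-1α activity rises would be separate questions.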